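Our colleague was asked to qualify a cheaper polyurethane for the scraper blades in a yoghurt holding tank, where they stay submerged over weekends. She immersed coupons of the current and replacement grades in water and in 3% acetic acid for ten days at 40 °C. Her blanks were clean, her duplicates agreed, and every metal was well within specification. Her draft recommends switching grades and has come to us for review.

Expose both grades to 50% ethanol as well, and base the decision for each metal on whichever is greater, the acid value or the ethanol value. The work so far is careful, but it supports only acidic, aqueous foods, and yoghurt is also a dairy product. An elastomer that yields almost no lead to acid can yield tens of times more, occasionally over a hundred times more, to the dairy simulant. Nickel can behave similarly. Since this depends on formulation, two grades that match in acid may differ sharply in ethanol.

She should use new replicate coupons at 2 mL per cm² of total surface, keeping the same time and temperature. Ethanol blanks should go through the whole procedure and provide their own quantification limits, so that contamination is not mistaken for release. Water can be dropped to save effort. Acid must stay, as it is generally harsher for zinc and aluminium.

Until then, the draft should say that dairy use is untested. Ethanol is an uncertain model of real dairy foods, so a failure that would decide the purchase deserves confirmation in yoghurt.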